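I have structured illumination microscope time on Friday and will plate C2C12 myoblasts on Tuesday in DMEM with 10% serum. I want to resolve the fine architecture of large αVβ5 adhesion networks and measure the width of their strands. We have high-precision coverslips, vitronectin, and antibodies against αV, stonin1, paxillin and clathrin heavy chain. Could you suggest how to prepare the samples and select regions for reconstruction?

The usual approach is to coat with vitronectin, the αVβ5 ligand, but by Friday that will probably give you mainly focal adhesions. Large networks take about ten days on it. Fibrillar collagen I gives them in one to three.

On ice, combine eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving 26 mM sodium bicarbonate and 20 mM HEPES at pH 7.4. Spin at 9,000 g for 3 minutes at 4 °C. Spread very thinly on chilled coverslips, leave on ice for 5 minutes, and polymerize for 30 minutes at 37 °C in 5% CO₂. Seed onto the wet coating on Tuesday and fix on Thursday.

Reconstruct regions with interconnected αV and stonin1 staining but no paxillin. Measure strand widths in those channels, because clathrin occupies only scattered patches of a network.

The timing advantage rests on example images, so fix spare coverslips with each coating at 24, 48 and 72 hours and count the cells with networks.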